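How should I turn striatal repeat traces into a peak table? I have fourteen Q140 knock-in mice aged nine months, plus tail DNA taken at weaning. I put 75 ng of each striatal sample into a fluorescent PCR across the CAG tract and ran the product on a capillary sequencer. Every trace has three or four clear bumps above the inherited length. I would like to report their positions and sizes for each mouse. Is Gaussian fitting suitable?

It is, but first you need independent PCRs for every mouse. Bumps in the expanded region can change position and height when the same DNA is amplified again, and an excellent fit to one trace will not reveal that.

Your input is about 10,000 genomes, but possibly far fewer long templates amplify. A peak's sampling coefficient of variation is about 1/√(Nef), where N is input copies, e is the fraction amplifying and f is the peak's share. Weighing DNA tells you nothing about e.

1. Pilot about eight PCRs on each of a few representative samples. Reinject one product several times to measure instrument noise separately.
2. Give every mouse at least three to five PCRs, each with its own capillary run. Reinjections do not count. Increase to n = (s/d)² if necessary, with s the pilot standard deviation and d your desired standard error.
3. Take inherited length and baseline width from the tail DNA. Expect a standard deviation of roughly two repeats. The individual teeth are stutter, which even one template produces.
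4. Normalize each trace to its total area, and fit Gaussians to the envelope until about 98% is explained.
5. Match components between reactions, with a tolerance well below their spacing. Report means and standard deviations for position, height and area, plus the number of reactions showing each peak.
6. Flag peaks that come and go or vanish on averaging. If few remain, report the averaged distribution and expanded fraction.

Also rerun some samples at 225 ng, where real peaks should stay put. Check areas against known mixtures of two lengths, since longer alleles are underrepresented.

Direct evidence for this variability is slim and its cause is unsettled, so treat these replicate counts as starting points and let your pilot decide.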